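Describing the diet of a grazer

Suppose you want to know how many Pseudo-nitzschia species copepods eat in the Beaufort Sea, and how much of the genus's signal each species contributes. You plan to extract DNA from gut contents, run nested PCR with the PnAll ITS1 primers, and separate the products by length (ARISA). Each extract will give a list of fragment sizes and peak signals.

Classify peaks before counting. In Alaskan seawater and sea ice, this assay commonly gives a 190 bp peak from Fragilariopsis oceanica, so counting everything inflates richness and shrinks every true proportion. Gut contents may carry it too. Calibrate sizes against sequenced products and sequence the common peaks. First try counting only confirmed Pseudo-nitzschia species, dividing each one's signal by their combined signal. Repeat with all peaks to see whether the diet looks different. Label the first result "confirmed species only", and list F. oceanica and unassigned peaks separately as shares of total signal.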